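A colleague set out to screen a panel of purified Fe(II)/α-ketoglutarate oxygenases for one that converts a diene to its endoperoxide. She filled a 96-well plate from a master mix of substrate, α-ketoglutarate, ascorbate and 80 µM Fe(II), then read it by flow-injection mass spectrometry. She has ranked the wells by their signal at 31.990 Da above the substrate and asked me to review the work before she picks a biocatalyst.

The ranking shows oxygen incorporation, but it cannot yet show which wells contain endoperoxide. The most useful change is to repeat the plate with iron omitted from the master mix, relying on the metal that each enzyme retains when purified without chelators. Surplus Fe(II), maintained by ascorbate, can open the peroxide and convert it to an isomer. That isomer has the same mass, so even her top well might hold little of what she wants.

She should keep iron supplementation only in a duplicate set of wells and quench everything without acid. Promising wells then need an LC separation, because flow injection merges isomers into one signal. Where added iron swaps one peak for another of equal mass, she should pursue the unsupplemented product and confirm it by NMR and chemical reduction. How often this swap occurs is not well established, and matching products in both wells would clear her original mix.

Enzymes that are silent without the supplement may simply have lost their metal. She should retest them with up to about one equivalent of iron before discarding them.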